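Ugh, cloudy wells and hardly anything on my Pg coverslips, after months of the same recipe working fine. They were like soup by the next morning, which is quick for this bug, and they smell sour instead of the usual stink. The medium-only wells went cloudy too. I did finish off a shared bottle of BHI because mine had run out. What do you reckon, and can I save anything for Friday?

It's almost certainly contamination, and the shared BHI is my first suspect. Cloudy blanks, overnight growth and a sour smell suggest a fast fermenter, such as a streptococcus, whose acid would suppress Pg.

Gram stain a cloudy blank and your starter today. Pg is a small Gram-negative coccobacillus. Streak both on blood agar in air and anaerobically, since anything growing in air isn't Pg. Incubate any BHI dregs too, alongside fresh broth with and without each supplement, as those stocks are the next suspects. Warn whoever shared the bottle.

Discard these coverslips and any medium made from that BHI. If you have a clean starter that never met it, reseed today using fresh, reduced medium, fresh supplements and newly sterilised coverslips. Otherwise, suspend growth from a clean, recent plate to your usual seeding density. Clear blanks tomorrow will be a good sign.

Friday works if your normal incubation still fits. If it doesn't, 24 to 48 hours may give you preliminary attachment images, though they won't be comparable with older biofilms. If you only have frozen stock, streak it now and use your earlier data on Friday.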